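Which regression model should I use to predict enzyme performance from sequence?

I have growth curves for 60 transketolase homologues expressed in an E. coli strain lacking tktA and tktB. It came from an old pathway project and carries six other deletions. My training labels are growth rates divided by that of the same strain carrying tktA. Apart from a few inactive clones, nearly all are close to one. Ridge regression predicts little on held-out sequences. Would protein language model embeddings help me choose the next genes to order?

Check what your labels measure before changing models. A strain with that history may have an unrelated defect that sets its top speed. Every sufficiently active transketolase would reach that speed, as would TktA, and your normalisation would turn them all into ones. No model can recover differences that the assay never recorded.

Put three cultures in your assay medium: the unedited ancestor, your host with empty vector, and your host with tktA. Get each rate by regressing ln(OD) on time over the exponential phase. Then divide the tktA rate by the ancestor's.

If it reaches only, say, a third, your flat labels strongly suggest a host limit, although expression and plasmid cost also affect that fraction. Delete only tktA and tktB in a healthy parent, repeat those controls, and regenerate all 60 labels. Do not retest just the current leaders, because their lead may be random.

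If rescue is already good, measure extract activity for a diverse subset. The enzymes may really be alike, or growth may need so little transketolase that activity makes a better label. Order new genes once the labels show reproducible differences.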